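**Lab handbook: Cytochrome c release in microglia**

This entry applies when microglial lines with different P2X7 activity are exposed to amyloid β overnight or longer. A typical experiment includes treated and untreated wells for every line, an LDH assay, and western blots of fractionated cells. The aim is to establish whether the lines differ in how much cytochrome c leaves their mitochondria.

1. **Keep all media, even when LDH is low.** These cells apparently export cytochrome c in microvesicles, which LDH cannot rule out. Support is limited to semiquantitative blots, so verify it in your lines.
2. **Spin at 800 × g for 10 minutes at 4°C.** Pool this pellet with the adherent cells so that detached cells count.
3. **Spin the supernatant at 10,000 × g for about 30 minutes.** Lyse these vesicles and add 1 µg of carbonic anhydrase to control loading.
4. **Count, fractionate and blot known cell equivalents.** Titrate digitonin per line, since sensitivity varies.
5. **Base the comparison on mitochondria.** Normalize their cytochrome c to a treatment-stable marker to get m, then compare L = 100 × (1 − m_treated/m_untreated) between lines. This step matters most, because P2X7-dependent vesicle loading can erase or flip a cytosolic difference.
6. **Check that cytosolic and vesicular gains match the loss.** If they fall short, assay the remaining medium and call L net depletion, since degradation or reduced synthesis may contribute.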